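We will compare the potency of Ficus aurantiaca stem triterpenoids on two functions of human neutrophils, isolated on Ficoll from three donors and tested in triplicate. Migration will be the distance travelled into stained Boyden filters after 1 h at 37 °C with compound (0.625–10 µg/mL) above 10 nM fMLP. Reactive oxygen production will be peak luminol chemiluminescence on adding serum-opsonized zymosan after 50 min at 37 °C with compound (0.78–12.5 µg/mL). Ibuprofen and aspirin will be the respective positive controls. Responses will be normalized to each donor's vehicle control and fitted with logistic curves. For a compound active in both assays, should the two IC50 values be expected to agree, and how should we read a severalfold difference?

An IC50 describes a compound acting in a particular assay. Migration towards 10 nM fMLP depends on a G-protein-coupled receptor, polarization, adhesion and actin turnover. Opsonized zymosan engages complement and Fc receptors, driving phagocytosis and oxidase assembly. These pathways have different limiting steps and spare capacity, so even inhibition of one shared target need not halve migration distance and peak light at the same concentration. Preincubation and binding of lipophilic compounds to protein, filters or particles also make the effective exposures differ.

Cell killing could lower both signals. For a triterpenoid of roughly 450 Da, the highest doses are about 22–28 µM, and exposure lasts around an hour. To account for an IC50, a large fraction of cells would have to be disabled that quickly at the midpoint of the curve, typically well below the top dose. Some triterpenoids damage membranes at tens of micromolar, so dye exclusion at the highest dose is a sensible check, but rapid killing is not the likeliest explanation for inhibition at a few micromolar. It would also tend to produce steep curves at similar concentrations in both assays.

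Luminol adds a limit on interpretation, because its light depends on myeloperoxidase as well as oxidant production. Scavenging or peroxidase inhibition could therefore lower that IC50. Ordinary triterpenoids lack the phenolic groups and visible absorbance of strong scavengers and quenchers, so major interference is unlikely for pure compounds, although a claim about the oxidase itself would need a separate assay.

The two IC50 values should not be expected to agree. A severalfold difference that holds across donors, with both midpoints inside the tested ranges, means that one response is more sensitive under these conditions. It signals neither a failed assay nor, by itself, a selective molecular target. The values should be reported separately, with ibuprofen and aspirin serving only as references within their own assays.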